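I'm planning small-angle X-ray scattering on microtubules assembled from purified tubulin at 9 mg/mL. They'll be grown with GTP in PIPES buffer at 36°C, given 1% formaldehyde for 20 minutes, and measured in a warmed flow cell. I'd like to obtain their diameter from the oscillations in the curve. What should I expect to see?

Your estimate depends on a delicate assembly keeping its geometry through a chemical reaction. Immobilisation takes time, and components can be displaced or stuck together before it is complete. Pathologists face something comparable when fixation and acid treatment make amyloid plaques in mouse brain look hazy, possibly because weakly fixed material cannot withstand the processing. The haze is easily taken for biology.

In your experiment, the counterpart of a crisp plaque edge is the set of oscillations produced by regular tubes. I would expect those to smear, and aggregates to push up the low-angle signal. You could lose the diameter and wrongly blame poor assembly.

The trouble is that 1% formaldehyde is a recipe for cells. With purified proteins, it can cause aggregation and damage ordered assemblies inside 10 minutes. Switch to BS³, for which 1-10 mM keeps curves essentially intact for up to an hour. To match your high tubulin concentration, try 10 mM for 30 minutes near pH 7.4, then quench with 20-50 mM Tris. Formaldehyde at 0.1% is a second choice, good for about 20 minutes. For background, pellet an untreated aliquot and cross-link its supernatant identically. Fit a diameter only once the subtracted curve has oscillations as sharp as those of untreated microtubules.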